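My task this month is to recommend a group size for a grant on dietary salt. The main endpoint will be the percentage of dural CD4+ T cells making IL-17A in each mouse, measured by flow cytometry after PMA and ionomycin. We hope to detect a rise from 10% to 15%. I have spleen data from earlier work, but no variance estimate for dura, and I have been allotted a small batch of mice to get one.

I must stimulate each dura intact and digest it only afterwards. Treating it like spleen, by activating a suspension, is reported to reduce viability substantially. Fewer live cells would inflate my variance estimate, and I would end up requesting animals to compensate for my own preparation.

1. I will peel the dura from the skullcap under ice-cold PBS without cutting it up.
2. I will immerse it for 4 hours, at 37°C with 5% CO₂, in RPMI containing 10% serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and working-strength brefeldin A.
3. I will then digest it for 30 minutes at 37°C in 1 mL RPMI with 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I. As untested precautions, I will include brefeldin A, whose block is reversible, and add back cells pelleted from the stimulation medium.
4. I will vortex, pipette hard, filter at 70 µm, wash twice with cold PBS and load a V-bottom plate.
5. I will stain for viability and surface markers, fix, permeabilize and stain IL-17A.

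The claimed benefit has no figure attached and comes from just one lab. My first few matched duras will therefore go through either order with identical reagents. I will compare viability, signal over a whole dura given brefeldin A alone, and absolute live CD4+ counts, since disintegrated cells never register as dead.

For the grant, I will take the between-mouse standard deviation σ from the procedure we adopt. About 16σ²/0.05² mice per group gives 80% power at two-sided 5% significance, with σ expressed as a fraction. That spread includes counting error, √(p(1−p)/n), which at p = 0.10 is 0.03 with 100 cells and 0.01 with 900. Against a difference of 0.05, cell recovery could noticeably change my recommendation.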